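A spectroscopist would expect a network that unmixes synthetic dye signals accurately to handle real mixtures too. With similar dyes it can fail badly, probably because training and test data, both summed from pure references, contain small spectral differences that real mixtures don't reproduce.

A geneticist may similarly trust a reporter because an antibody lights up the same cells. If the reporter carries a scrap of native protein that the antibody binds, overlap is guaranteed. Neither check stands apart from the thing being checked.

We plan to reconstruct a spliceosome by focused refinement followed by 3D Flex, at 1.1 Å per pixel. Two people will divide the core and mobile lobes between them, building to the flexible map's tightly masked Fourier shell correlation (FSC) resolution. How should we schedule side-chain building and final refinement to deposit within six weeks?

The timetable rests on a comparison whose sides were prepared together, and a flaw given to both scores as success. The half-maps correspond to the training and test sets, and their single deformation model to the common references. It probably can introduce matching noise, which a tight mask conceals if it lies in solvent. Weeks could go into unreliable detail, so work in this order.

1. Before assigning work, plot unmasked FSCs to Nyquist for both reconstructions.
2. If the flexible curve is clean and density improves, schedule building to local resolution.
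3. If it alone has a high-frequency rise, reserve that map for the lobes, filtered much coarser than the onset (perhaps 7 Å for 6 Å lobes and a 4 Å onset).
4. In that case, replace lobe side-chain building with restrained docking, and book full-model refinement against the focused map.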